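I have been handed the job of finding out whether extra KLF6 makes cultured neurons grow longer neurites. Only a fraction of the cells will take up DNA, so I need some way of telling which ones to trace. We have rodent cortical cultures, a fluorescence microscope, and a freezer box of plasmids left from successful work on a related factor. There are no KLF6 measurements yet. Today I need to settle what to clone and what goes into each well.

I should express KLF6 untagged and mark the cells with a separate EGFP plasmid, at one part reporter to four parts test plasmid. Copying the VP16-KLF7-2A-mherry layout is tempting because it works for that close relative. With KLF6, though, it can cost more than half the effect, and I could end up dismissing an active gene.

So I will put wildtype KLF6, stop codon included, behind a CMV promoter. It needs no VP16. My control will be EBFP in that backbone, with the same reporter ratio and total DNA.

Will some green cells lack KLF6? A few will, but I expect about nine in ten or better to carry both plasmids, which is a much smaller sacrifice. I will immunostain to check and adjust the ratio if necessary.

I want neurons from around postnatal day 7, when baseline growth is lower. After two to three days, I will trace βIII-tubulin in at least 200 green neurons per condition and compare culture means from three or more litters.

The evidence against the linked design is narrow, so if I ever need it, I will test it beside untagged KLF6 first.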